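Two mice cross a narrow beam in the same time, and you are tempted to call them equally coordinated. Now watch them. One walks, while the other clasps the beam and hauls itself along on its belly. The impairment is real, but a different technique delivers the same time.

Or take lamins, the proteins that form a mesh inside the nuclear envelope. A mutant that meshes badly can still sit at the envelope and appear immobile, because a lipid tail tethers it to the membrane. Whenever we score only the end state, a second means of reaching it can conceal the failure of the first.

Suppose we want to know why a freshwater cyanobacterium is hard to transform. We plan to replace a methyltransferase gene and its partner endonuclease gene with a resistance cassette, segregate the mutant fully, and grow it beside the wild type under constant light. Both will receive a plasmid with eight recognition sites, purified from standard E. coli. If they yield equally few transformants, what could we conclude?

Our colony count is the crossing time, and we haven't watched how either strain stops the DNA. Could the mutant have another technique? In Pectobacterium, a methyltransferase can keep a methylation-dependent nuclease silent. Delete it, and that nuclease attacks plasmid methylated by E. coli. We don't know that our cyanobacterium does likewise, but if it does, we could acquit the very system that blocks transformation.

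We may therefore say only that net transformation is unchanged, since one strong barrier may have replaced another. To measure restriction, disable just the endonuclease and divide that mutant's efficiency by the wild type's. To catch the crawl, give the cassette mutant plasmid from itself, the wild type and E. coli, and see whether it favours its own. Then put the methyltransferase back, with an empty vector as control. If it silences a second barrier, the methylated preparations should do better while the mutant's own stays level.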